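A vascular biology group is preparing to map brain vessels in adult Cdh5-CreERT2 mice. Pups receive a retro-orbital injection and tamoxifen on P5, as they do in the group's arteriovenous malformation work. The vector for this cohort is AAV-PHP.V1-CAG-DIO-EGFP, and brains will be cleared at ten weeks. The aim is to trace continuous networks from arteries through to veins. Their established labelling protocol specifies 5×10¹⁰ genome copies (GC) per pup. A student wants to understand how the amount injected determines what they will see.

The usual approach is to dose for broad transduction, which fails when rare transduced cells can each start a dangerous lesion. A simple model shows whether that applies.

Suppose a dose D delivers an average of kD functional genomes to each Cre-activated endothelial cell. With independent arrivals, the expressing fraction is f = 1 − exp(−kD).

If there are M such cells, and each expressing cell starts a lesion with probability p, the expected count is λ = Mpf. At low doses this becomes λ ≈ MpkD. Because M is huge, even a tiny f can produce many lesions.

For the KRAS(G12D) version of this vector at P5, a tentative calibration is λ ≈ D/(1.6×10⁷ GC). Thus 1×10⁹ GC gives around 60 malformations, and adults with about two require only 3×10⁷ GC.

This cohort receives EGFP, which does not initiate malformations, so p is effectively zero. Continuous tracing needs a large f, and a tiny dose would leave vessels mostly unlabelled. The group should use its established 5×10¹⁰ GC and check coverage as usual.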